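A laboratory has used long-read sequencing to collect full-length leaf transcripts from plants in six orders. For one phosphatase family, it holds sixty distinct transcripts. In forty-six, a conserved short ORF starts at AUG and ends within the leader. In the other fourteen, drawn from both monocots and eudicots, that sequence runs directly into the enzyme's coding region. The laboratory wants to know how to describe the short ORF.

Describe it as an unresolved candidate regulator that merits a reporter assay. Joined forms in distant plants suggest a protein fragment, but genuine regulatory upstream ORFs can be fused in about a quarter of homologous transcripts. Calculate fused / (fused + separate), here 14/60, or 0.23. This falls below 0.3, the empirical exclusion cutoff that retains known plant regulators in RefSeq. Long reads may sample isoforms differently, so score known regulators in the same libraries and confirm that the cutoff keeps them. Passing does not establish function, and support near the cutoff rests on one family.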